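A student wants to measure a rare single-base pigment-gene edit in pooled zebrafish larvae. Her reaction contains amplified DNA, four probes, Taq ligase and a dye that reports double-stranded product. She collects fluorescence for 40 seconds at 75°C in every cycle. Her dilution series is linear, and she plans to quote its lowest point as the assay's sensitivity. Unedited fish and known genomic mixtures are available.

**1. What would be wrong with quoting that figure straight away?**

It could claim sensitivity at frequencies she cannot distinguish from unedited fish. False ligation products amplify just like true ones, so linearity and efficiency can stay good while background rises. An easily missed source is the fluorescence hold. Although it lies above the probes' predicted melting temperatures, the enzyme remains active and probably seals probes that bind fleetingly to unedited DNA or each other. Lingering ten seconds longer can roughly triple the smallest detectable and quantifiable frequencies.

**2. How should she set up the reaction?**

Above all, she should shorten that hold as far as reliable readings allow, trying 15–30 seconds, with about 6 seconds at 54°C for ligation. Each strand needs one short probe melting at 65–67°C and a partner at 69–70°C, since four long probes favour background. The product must melt at least 10°C higher.

To equalise input, she should amplify to PCR plateau, digest with exonuclease I and phosphatase, inactivate them by heating, and dilute 100- to 400-fold. Cold assembly limits template-independent joining. A melt curve then identifies the highest read temperature that preserves the product duplex, which she should refine one degree at a time. All this comes before trying another enzyme or gap filling.

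**3. How does she obtain a sensitivity she can defend?**

For each candidate programme, she runs standards alongside about 25 unedited samples. The standards give Ct = a + b × log10(frequency), and the unedited Cts give mean m and standard deviation s. Her limit is 10^((m − ks − a)/b), using k = 3 for detection and k = 10 for quantification.

She selects the programme with the lowest limits, then regresses estimated on true log frequency for the genomic mixtures, expecting a slope near one and an intercept near zero. The timing effect rests on little evidence and will vary between assays, so every timing change calls for fresh limits.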